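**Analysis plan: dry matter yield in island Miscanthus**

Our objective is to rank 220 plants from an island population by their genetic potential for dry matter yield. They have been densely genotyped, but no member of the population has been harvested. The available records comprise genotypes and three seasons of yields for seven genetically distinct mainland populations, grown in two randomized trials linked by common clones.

We will keep the intercept as the only fixed effect in our primary genomic BLUP model. When the target population is absent from training, a fixed population factor usually lowers within-population accuracy, plausibly by discarding contrasts that inform allele effects. Fixed principal components (PCs) are often harmless but can occasionally reduce the correlation by several tenths, probably because their unshrunk slopes extrapolate poorly.

**Phenotypes.** Yields will first be adjusted for trial, season and block, with genetic differences among populations left intact.

**Prediction.** We will fit y = μ + u + e, with Var(u) = Gσ², where G is the genomic relationship matrix of all mainland and island plants. Island plants will be ranked on predicted u.

**Validation.** The literature is not unanimous, and penalties may depend on the strength of structure, so we will also test a population factor and four fixed PCs. Each mainland population will be omitted in turn, and accuracy will be the correlation between predictions and adjusted yields within it. We will report each alternative's mean change and worst loss, replacing the primary model only for consistent gains. Random cross-validation will not decide this, because models can tie on represented populations yet diverge on a new one.

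**Connectedness.** We will compute PCs with the island plants included, subtract the leading components' contribution from G, and inspect the remaining island–mainland relationships. If these are sparse, the ranking will be flagged as especially uncertain.

**Differing marker effects.** A secondary model will multiply the marker cross-product XX′ elementwise by a Matérn correlation function of distances between leading PC coordinates. Scale and shape will be estimated by restricted maximum likelihood from several starting values. Adoption will require strongly improved fit, judged by BIC, plus support from the omitted populations, since a marginally better fit can predict much worse. This criterion has only post hoc support.

**Scope.** Any association tests will retain structure correction.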